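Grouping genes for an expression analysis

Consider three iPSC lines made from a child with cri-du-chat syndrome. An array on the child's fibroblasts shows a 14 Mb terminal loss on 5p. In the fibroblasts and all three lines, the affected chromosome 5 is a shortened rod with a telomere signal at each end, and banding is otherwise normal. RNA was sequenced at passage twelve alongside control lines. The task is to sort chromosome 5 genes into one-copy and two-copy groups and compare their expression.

Before carrying a donor's breakpoints over to derived lines, consider the shape of the affected chromosome. When it is a ring, sister chromatid exchange can create dicentric or interlocked products that break or are lost. Its content can then change even while every metaphase shows a ring, so each line needs an array from the harvest that supplied its RNA.

This chromosome 5 is linear and capped at both ends. An exchange between its sister chromatids leaves two rods that separate normally. The fibroblast breakpoints are therefore an appropriate basis for the groups, and the analysis proceeds in the standard way.

1. Put the array coordinates and gene annotation on the same genome build.
2. Assign one copy to genes wholly within the 14 Mb loss.
3. Assign two copies to the remaining chromosome 5 genes, setting aside any that overlap the breakpoint interval.
4. Calculate each gene's expression relative to the controls, and compare the groups.

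The routine quality checks applied to any iPSC line are sufficient here.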